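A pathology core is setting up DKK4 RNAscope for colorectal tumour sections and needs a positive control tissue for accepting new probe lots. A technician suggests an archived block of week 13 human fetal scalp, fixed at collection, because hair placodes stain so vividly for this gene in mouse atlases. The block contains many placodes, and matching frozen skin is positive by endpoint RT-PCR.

**1. Will this block serve?**

No. Uncultured human fetal placodes should show only background DKK4, so good lots would fail. PCR can amplify amounts too small to see in sections.

**2. What would work?**

Use human fetal skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2. It should clearly outstain vehicle-treated skin.

**3. Since the evidence is thin, how can the core check?**

Stain the block beside those explants, adding EDAR to verify placodes and RNA. If only explants show DKK4, the probe works and native expression is below detection.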